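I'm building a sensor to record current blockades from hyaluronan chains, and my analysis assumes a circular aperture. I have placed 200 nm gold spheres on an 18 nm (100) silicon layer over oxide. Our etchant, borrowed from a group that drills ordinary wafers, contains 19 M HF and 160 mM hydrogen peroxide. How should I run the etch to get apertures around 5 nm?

Cut the peroxide to about 20 mM and leave the HF concentrated. An HF-rich bath suffices for ordinary wafers, but on thin silicon over oxide, your peroxide level lets gold wander sideways, cutting narrow slits up to micrometers long. Use fresh water, 49% HF and 30% H2O2 (160:320:1 by volume) for about 60 seconds, shielding any backside oxide. Small splashes can kill, so use 10–20 µL under full HF precautions. Evidence for this recipe is limited, so check several-micrometer SEM fields and halve the peroxide if slits remain.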